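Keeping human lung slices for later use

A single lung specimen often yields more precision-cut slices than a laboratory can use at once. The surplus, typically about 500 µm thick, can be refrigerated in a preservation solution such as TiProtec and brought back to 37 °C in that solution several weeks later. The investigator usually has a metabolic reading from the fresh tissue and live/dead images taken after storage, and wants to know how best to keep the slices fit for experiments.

Storage time determines the appropriate formulation. For metabolic experiments after more than 14 days, prepare TiProtec without its iron chelators, deferoxamine and LK 614. Although they protect many cell types against cold, in lung slices they make little metabolic difference at two weeks and can leave only half as much activity at three weeks, and a fifth as much at four, as chelator-free solution does.

Live/dead staining does not reveal this penalty, because a cell can keep an intact membrane while metabolizing poorly. The choice must therefore rest on function after rewarming.

The supporting evidence is narrow and may not extend to thinner slices or diseased lungs. To check locally, divide each donor's punches between the two formulations and store them for the full intended period. Rewarm for three hours in the storage solution, then incubate triplicates with Alamar Blue for two hours. Percent retention is 100 × (stored signal − blank) / (fresh signal − blank).

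Two weeks or less remains preferable, since even chelator-free slices lose about half their activity in four.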